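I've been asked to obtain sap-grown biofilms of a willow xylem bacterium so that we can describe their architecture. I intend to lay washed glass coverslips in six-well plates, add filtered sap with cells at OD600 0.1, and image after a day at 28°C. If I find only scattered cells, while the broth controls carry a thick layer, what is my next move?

Nothing solid in this setup resembles what the organism lives on. Where cells have trouble anchoring, supplying more of them may just give me more to wash away. My coverslip takes the place of a cellulose-rich vessel wall, whose absence probably explains why glass can stay so bare in sap. If I assumed slow growth, I could lose weeks on longer incubations, or describe scattered cells as the natural architecture.

My first change will be to make the glass more like a wall. I'll cover it with 20 mg/mL carboxymethyl cellulose–dopamine plus 20 µL of 1 M NaOH per mL, hold it at 37°C overnight, and rinse three times. The water contact angle should drop from about 46° to 15°. The coating can increase coverage severalfold, but is untried with this isolate, so I'll run bare coverslips and cell-free blanks alongside, measure growth, and keep the inoculum and time unchanged.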